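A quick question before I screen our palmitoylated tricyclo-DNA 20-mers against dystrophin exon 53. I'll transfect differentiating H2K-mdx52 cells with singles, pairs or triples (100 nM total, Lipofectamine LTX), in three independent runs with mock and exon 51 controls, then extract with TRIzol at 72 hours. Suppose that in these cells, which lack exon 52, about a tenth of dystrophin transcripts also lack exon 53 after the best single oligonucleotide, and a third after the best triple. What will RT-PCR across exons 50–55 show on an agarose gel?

Over those 72 hours, your cells are fusing and increasing dystrophin transcription while the stable oligonucleotides remain available to bind new pre-mRNA. Transcripts that lose exon 53 regain their reading frame and escape nonsense-mediated decay, but your stated fractions already include that advantage. TRIzol then stops further processing.

An unskipped transcript still carries its binding sites, so oligonucleotide surviving extraction could bind it and obstruct reverse transcriptase. That would exaggerate skipping. Losing half the unskipped cDNA would turn a tenth into about 18% and a third into 50%. Erasing the ranking would require losing nearly 80% with the single and none with the triple, which is unlikely. Before quoting exact percentages, you can check this by adding oligonucleotide to mock lysate and seeing whether the unskipped product weakens.

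The triple's advantage could also depend on tricyclo-DNA chemistry, but chemistry and total dose are matched here. That only limits extrapolation to other backbones and doesn't alter what this gel detects.

Expect two main bands: an upper product containing exons 50, 51, 53, 54 and 55, and a product 212 base pairs shorter, with exon 51 joined to 54. The lower band should be faint with the best single and clearly stronger with the triple, while mock cells show essentially only the upper band. Your exon 51 control should give a product 233 base pairs shorter than the upper band. Intensities will track a tenth and a third only roughly, since shorter products amplify more readily but bind less stain per molecule.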